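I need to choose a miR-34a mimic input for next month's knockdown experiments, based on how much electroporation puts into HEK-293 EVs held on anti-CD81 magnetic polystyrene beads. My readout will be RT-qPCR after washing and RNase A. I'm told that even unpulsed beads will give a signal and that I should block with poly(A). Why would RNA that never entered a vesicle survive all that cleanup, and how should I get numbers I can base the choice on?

Mimic adsorbs to the coated beads, even without EVs, and some survives washing and RNase. Whether antibody or bead material holds it, and why it resists digestion, are unsettled. RT-qPCR counts it anyway, shrinking your pulsed-to-unpulsed ratio, and extra washing gains little. Blocking removes part of this background regardless of the explanation.

Before adding mimic, incubate the EV-beads for 5 minutes at room temperature in electroporation buffer with 25 µg/mL poly(A). Keep the RNase step. Give each input its own identically treated unpulsed control, and choose your input by the U6-normalized gain over that control.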